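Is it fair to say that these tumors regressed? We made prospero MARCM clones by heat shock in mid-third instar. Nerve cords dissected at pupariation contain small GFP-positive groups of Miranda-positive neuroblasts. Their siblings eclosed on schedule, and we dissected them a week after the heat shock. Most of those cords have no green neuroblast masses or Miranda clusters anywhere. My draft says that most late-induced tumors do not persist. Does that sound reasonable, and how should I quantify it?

Best answer: Yes, that reading is sound. Apparent regression is a concern when larvae are prevented from pupariating, for example by sterol-free food. After a week in that state, late-induced mutant neuroblasts can linger in a quiescent-like condition, positive for Miranda but no longer green. Your flies went through metamorphosis, when most late-induced tumors really are lost through differentiation. The absence of Miranda clusters fits that outcome.

Go ahead with ordinary scoring. Code the images, then record whether each cord contains a GFP-marked neuroblast tumor and how many it contains. For each stage, report the proportion of animals with tumors and a binomial confidence interval. Compare stages using Fisher's exact test, or logistic regression with a batch term if you pooled several heat shocks. Treat the animal as the replicate, and show the sizes of any remaining tumors separately.

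You can keep your sentence as written. Describe differentiation as the expected explanation, since your images establish that the tumors disappeared but do not follow the fate of individual cells.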